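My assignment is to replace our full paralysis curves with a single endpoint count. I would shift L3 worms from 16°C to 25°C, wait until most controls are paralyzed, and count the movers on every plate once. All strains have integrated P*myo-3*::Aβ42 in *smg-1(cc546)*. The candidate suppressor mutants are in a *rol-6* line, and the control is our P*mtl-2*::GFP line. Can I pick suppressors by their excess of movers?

I can't with that control. A single count turns any lag into extra movers, and Rollers lag behind gut-GFP strains carrying the same Aβ construct, though this rests on informal experience. Every mutant could pass without suppressing anything, and extra plates would only repeat the bias.

The unmutated Roller parent is the control I need. I'll time the endpoint by that strain, include it in every run, and keep mutants that repeatedly outlast it while showing similar Aβ on a blot of worms collected 24 hours after the shift.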